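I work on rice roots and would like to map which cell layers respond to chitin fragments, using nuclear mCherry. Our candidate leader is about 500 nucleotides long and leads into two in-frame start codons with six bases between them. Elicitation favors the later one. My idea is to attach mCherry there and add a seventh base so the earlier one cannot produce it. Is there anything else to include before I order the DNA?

Yes, order it with both a strong Kozak context on the earlier start and roughly 15 more nucleotides between the starts. Your seventh base determines what ribosomes make after choosing the earlier start, but it does not make them choose it. Those that slip by will light up resting nuclei, which you could mistake for responding cells.

Use an adenine-rich context with a purine at −3, and try five histidine codons as the spacer. Your gap becomes 6 + 1 + 15 = 22, which remains out of frame. Context or spacing alone can leave residual signal. You need not assume that these edits will destroy the response, since elicited ribosomes can bypass even a strong start without the native downstream sequence.

Do keep all 500 nucleotides, as short fragments may not switch. Inspect the junction for unintended starts and for decoy-frame stops before mCherry.

Transfer to rice is uncertain because the recipe derives from one leader. Test it against the single changes in mock and treated roots, backing up images with a blot. Preserve any upstream open reading frame or hairpin your leader is known to need.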